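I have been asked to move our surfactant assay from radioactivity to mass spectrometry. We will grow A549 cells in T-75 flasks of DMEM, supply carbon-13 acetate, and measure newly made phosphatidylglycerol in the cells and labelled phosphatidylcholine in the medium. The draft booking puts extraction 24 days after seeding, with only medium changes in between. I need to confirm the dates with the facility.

A new detector won't change what ageing does to these flasks. By day 24, I should expect almost no phosphatidylglycerol synthesis and many dying cells, however mature their stalled growth and stored lipid make them look. I'll rebook. I will seed 3,000 cells per square centimetre, label serum-free for 48 hours, and finish on day 4 for phosphatidylglycerol or day 7 for secretion, dividing labelled lipid by cell protein. The exact peak is uncertain, so my first run will cover days 4, 7 and 10, with parallel viability staining.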